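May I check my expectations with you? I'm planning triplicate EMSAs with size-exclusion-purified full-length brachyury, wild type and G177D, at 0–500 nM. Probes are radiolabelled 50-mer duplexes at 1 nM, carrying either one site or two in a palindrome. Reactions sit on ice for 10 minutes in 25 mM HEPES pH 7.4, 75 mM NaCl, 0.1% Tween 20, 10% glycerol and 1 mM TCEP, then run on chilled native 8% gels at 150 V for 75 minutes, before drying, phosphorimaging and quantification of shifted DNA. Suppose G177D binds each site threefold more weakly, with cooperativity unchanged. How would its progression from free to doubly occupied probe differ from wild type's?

It helps to write down the weights of the three states. For two equivalent sites, free, singly bound and doubly bound probe occur in the ratio 1 : 2x : ωx², where x is free protein divided by the single-site Kd and ω is the cooperativity. Tripling Kd while leaving ω alone means that three times as much free protein restores exactly the same distribution.

One thing that could confuse your reading is aggregated protein trapping DNA near the wells, where you might count it as doubly occupied. It would have to capture a substantial share of probe within the binding transition to matter. With size-exclusion-purified protein at no more than 500 nM, kept cold with Tween, glycerol and TCEP, that is unlikely. Your single-site probe would also expose it, since trapping should affect both probes, whereas specific double occupancy gives a discrete slower band on the palindrome.

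Probe depletion could compress the difference, but only if Kd approaches or falls below your 1–2 nM concentration of sites. With midpoints around 10 nM or higher, the correction is small, and the wild-type titration will show you which regime you are in. Dissociation during the run could exaggerate the difference, although the chilled gel helps preserve complexes, and substantial loss would usually show as smearing.

You should expect the same progression for G177D, displaced to about threefold higher protein concentrations, so that its lane at 90 nM resembles wild type at 30 nM. The singly occupied band should reach the same maximum fraction, which is 50% for independent sites and less with positive cooperativity. The doubly occupied band should rise with the same steepness on a logarithmic axis. G177D may fall short of saturation at 500 nM, but that would reflect the end of your titration rather than a lower plateau.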